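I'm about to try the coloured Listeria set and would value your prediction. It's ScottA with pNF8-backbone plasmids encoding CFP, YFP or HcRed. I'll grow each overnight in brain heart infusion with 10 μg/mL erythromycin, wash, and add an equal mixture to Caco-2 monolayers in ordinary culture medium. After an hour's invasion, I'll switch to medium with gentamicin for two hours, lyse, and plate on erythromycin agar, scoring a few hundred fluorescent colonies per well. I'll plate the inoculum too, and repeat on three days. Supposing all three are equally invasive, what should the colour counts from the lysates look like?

I first wonder about plasmid loss, since erythromycin is absent during infection and any cured cells would vanish on the selective plates. But the cultures start under selection, and three hours allows only a few divisions. The plasmids also share a backbone, so similar losses would leave the ratios intact. To halve one colour's recovery, I would need roughly 20% extra loss per generation over three generations, which is implausible for plasmids that maintain usable labelling.

I also consider whether one protein could burden its host or be harder to see, particularly the dimmer HcRed. A small growth cost has little time to accumulate in this assay, and any overnight difference will appear in the inoculum counts. Colonies have time to build up and mature their fluorescent protein, and both sets of plates are scored the same way, so I don't expect a meaningful distortion relative to the input.

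I therefore predict about one-third cyan, one-third yellow and one-third red. Among 300 colonies, that means about 100 each, with roughly 85 to 115 being ordinary sampling scatter. If the inoculum is slightly uneven, the lysates should mirror it, giving output-to-input proportions near one, with no consistent winner across the three days.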